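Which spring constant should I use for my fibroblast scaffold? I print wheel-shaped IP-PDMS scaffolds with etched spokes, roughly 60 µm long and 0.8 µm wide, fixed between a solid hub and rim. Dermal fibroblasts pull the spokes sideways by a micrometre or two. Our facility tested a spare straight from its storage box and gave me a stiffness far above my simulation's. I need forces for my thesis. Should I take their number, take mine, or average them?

Have the spokes measured again while they are submerged. Slender IP-PDMS beams can lose about five sixths of their stiffness just by going into liquid, so the facility's number could make your cells look six times stronger. Bringing them to 37°C and leaving them for a couple of days should change little more.

Your simulation probably errs in the opposite direction. If it omits prestress, even a wet spoke may be three to eight times stiffer than predicted. Tension from shrinkage is a plausible, untested reason, so the mismatch need not mean your dimensions are wrong. Don't average the numbers, and don't apply an untensioned large-deflection correction to the measurement, since that exaggerates stiffening when tension dominates.

Here is what to do.

1. Print accessible spokes near the substrate edge and mount it at 90°, so the AFM pushes across their thin width, as your cells do.
2. Pick a calibrated tipless cantilever whose stiffness k_c is within threefold of the expected wet value.
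3. Under liquid, take slow curves on rigid substrate and at a spoke's middle. Divide the first slope by the second to get S. Then k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt.
4. Repeat in warm medium for as long as your cultures run. Push as far as the cells do, and use the curve itself if it isn't straight.
5. Measure deflection δ in living cultures, because fixing and drying can distort spokes. Use F = kδ at midspan, where a point load is a fair approximation. Attachments near the hub or rim need a higher, local stiffness.
6. Keep only spokes that carry one cell and spring back when it leaves.

Meanwhile, you can divide the facility's value by six and call the forces provisional. That factor rests on one geometry and etching process, so your wheels need their own measurement.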